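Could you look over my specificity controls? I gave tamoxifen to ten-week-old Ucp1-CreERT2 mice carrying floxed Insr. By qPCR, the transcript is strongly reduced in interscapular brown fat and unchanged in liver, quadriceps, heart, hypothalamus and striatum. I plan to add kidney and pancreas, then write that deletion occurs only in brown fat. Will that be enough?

A longer panel could still miss the choroid plexus, where this driver can recombine in a small fraction of cells. Before choosing more tissues, cross it to Rosa26-tdTomato and match your age, dosing and housing, including Cre-negative and uninduced controls. Survey organs broadly and section the ventricles with the plexus intact. Test each fluorescent site separately for recombined Insr, since reporters can recombine more readily. The plexus evidence is limited and qualitative. Meanwhile, list your tested tissues and add: "Reporter recombination has been described in a small fraction of choroid plexus cells with this line; we did not examine that site."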